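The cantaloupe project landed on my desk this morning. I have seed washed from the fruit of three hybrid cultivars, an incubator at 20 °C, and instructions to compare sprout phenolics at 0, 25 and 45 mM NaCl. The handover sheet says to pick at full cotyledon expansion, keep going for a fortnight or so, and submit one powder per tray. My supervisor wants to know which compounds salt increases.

I should submit two powders per tray, early and late, and analyze cohort as a factor. Melon sprouts that are ready a week apart can differ more than these salt doses will make them differ, and a compound may rise in only one group. Salt can also enlarge the late group, making a changed blend look like a chemical response.

First I'll germinate about 200 seeds per cultivar to set the dates, then sow enough to get 0.1 g dry from each tray's smaller cohort. Days 6 and 14 are my starting points, plus a day or two under salt. Both times I'll take only fully expanded sprouts, tallying and discarding overgrown ones. I'll record counts, weights and shoot and root lengths, and freeze-dry the same organs separately.

Each compound and class gets salt × cohort × cultivar, with tray random. I'll report salt effects within cohorts, plus their dry mass shares.

Few cultivars have been examined, so I'll check each one's pattern. I also won't be able to say whether cohort differences reflect germination speed, exposure time or genotype.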